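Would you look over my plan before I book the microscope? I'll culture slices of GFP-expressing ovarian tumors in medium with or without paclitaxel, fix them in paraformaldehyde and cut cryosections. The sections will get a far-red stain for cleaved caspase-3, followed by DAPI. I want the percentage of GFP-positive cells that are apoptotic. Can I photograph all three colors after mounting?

Yes. Sections need an earlier, dry photograph when Hoechst was given to the live tumor slice to map delivery, since hydration spreads that dye to all nuclei. Your tumor marker is GFP, a protein that fixation holds in place, and your DAPI is supposed to reach every nucleus. Neither loses its meaning in buffer.

Rehydrate, immunostain, counterstain and mount as you intended. Collect the three channels together at fixed settings, then divide the number of cells positive for both GFP and cleaved caspase-3 by the GFP-positive total. Book one session.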